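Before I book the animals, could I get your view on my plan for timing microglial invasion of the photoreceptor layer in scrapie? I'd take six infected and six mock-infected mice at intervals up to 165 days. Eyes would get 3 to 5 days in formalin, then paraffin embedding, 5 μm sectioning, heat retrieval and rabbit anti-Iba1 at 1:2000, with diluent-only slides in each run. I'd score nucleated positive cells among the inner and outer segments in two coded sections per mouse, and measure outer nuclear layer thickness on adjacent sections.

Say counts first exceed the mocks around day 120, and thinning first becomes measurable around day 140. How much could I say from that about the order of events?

Iba1 staining is most familiar from brain, where it is read as microglial because few other myeloid cells enter healthy tissue. It also labels monocytes and macrophages, so that assumption needs checking here. The retina has a comparable blood barrier, its photoreceptor layer is avascular, and prion disease provokes a predominantly resident microglial response. Recruited cells would have to supply most of the early excess to change the interpretation, which is unlikely. Even then, the arrival time of Iba1-positive cells would stand.

Thickness measurement, for its part, relies on an orderly layer losing enough cells to exceed variation from sectioning angle and retinal position. The mouse outer nuclear layer suits this well, but it is roughly ten nuclei deep, and perhaps 10% must disappear before thinning is clear. The inner and outer segments normally contain almost no microglia, so a few arrivals are detectable. This difference in sensitivity does not undermine the order of the two measured changes, but a few percent of photoreceptors could already have died by day 120 without being noticed.

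The result would therefore support saying that Iba1-positive cells, most likely microglia, accumulate among the inner and outer segments roughly 20 days before measurable thinning, with the precision of that gap limited by the sampling interval. It would not establish that they arrive before the first photoreceptor injury or death, or that they cause it. The plan is sound for the descriptive claim. Sampling about every ten days from day 100 and adding TUNEL on spare sections would sharpen the timing relative to death.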